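A strong effect in one part of a mixture can nearly vanish when the other parts are counted with it.

In trypanosome parasites, faulty stopping of transcription can produce local peaks of RNA from the opposite strand. These appear when only molecules with poly(A) tails are sequenced. Broader preparations miss them, probably because plentiful unchanged RNA swamps the responsive fraction.

In protein work, an antibody may bind its target whether it carries one phosphate or two. A drug that converts the double form into the single can then look useless, since one signal rises as the other falls. In both cases, separating the parts recovers the effect.

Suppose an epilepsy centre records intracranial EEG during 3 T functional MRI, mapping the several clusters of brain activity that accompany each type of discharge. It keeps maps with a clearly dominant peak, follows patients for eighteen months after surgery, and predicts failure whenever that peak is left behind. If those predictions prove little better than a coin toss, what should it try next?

The group expected to fail is also a mixture, and may conceal a dependable signal in one portion. Maps with no cluster removed correspond to the responsive RNA or the double phosphate form: they can point strongly to poor outcome. Patients who lose a weaker cluster often do well, possibly because electrodes suppress nearby MRI signal and make the crucial region look secondary. Combined, the two can leave only about six in ten predictions of failure correct, and a useful test may be abandoned.

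Here the separation needs no new assay. The centre should re-sort its maps, comparing those whose peak was removed with those in which no significant cluster was removed. Intermediate maps should be listed apart and reported as indeterminate, since the evidence is too thin to call them favourable. Findings vary between laboratories, so the centre should calculate its accuracy with and without them, and see whether the distinction holds for its own patients.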